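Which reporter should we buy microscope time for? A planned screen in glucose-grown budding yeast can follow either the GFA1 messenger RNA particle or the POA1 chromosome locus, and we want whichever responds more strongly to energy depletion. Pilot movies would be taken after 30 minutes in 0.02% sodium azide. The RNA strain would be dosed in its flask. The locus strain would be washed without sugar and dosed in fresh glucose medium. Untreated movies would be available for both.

Start with what the movies provide. Each set of tracks gives an effective diffusion coefficient, K. Dividing by an identically handled no-azide control removes the reporter's baseline mobility, so slowing is S = 1 − K(treated)/K(control).

Your choice rests on the ratio R = S(RNA)/S(locus), with values above one favoring the RNA.

However, S depends on delivery too. For both reporters in glucose-grown budding yeast, S(direct) ≈ 2 × S(washed) at this dose. The proposed pilot would therefore give:

R(pilot) = S(RNA, direct)/S(locus, washed) ≈ 2 × S(RNA, washed)/S(locus, washed).

Equally responsive reporters would appear to differ twofold, and the weaker one could win. The controls cannot cancel this factor, because it belongs to the azide response itself. It is also too approximate to serve as a correction, so obtain both values with one procedure.

Even then, R ranks azide responses and does not establish ATP dependence, since azide also acidifies the cells.

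Wash both strains and their controls identically, document the steps, choose the reporter with the larger S, and keep that procedure for the screen.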